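Blood vessels in the bladder of an Ai65F mouse can glow red when nothing should. The animal's fluorescent reporter sits behind a stop cassette, supposedly silent until the recombinase Flp removes it. Nobody knows why it fires without Flp, but the signal can put a gene on the map in the wrong tissue.

Yeast biochemists meet a related trap. Clipping the last residue from Rpt2's docking tail seems not to loosen the proteasome's regulatory particle from its core. Deleting the whole three-residue motif does, so the clipped tail possibly still makes contact. The mechanisms need not be alike for the pattern to hold: something declared inactive is still physically there.

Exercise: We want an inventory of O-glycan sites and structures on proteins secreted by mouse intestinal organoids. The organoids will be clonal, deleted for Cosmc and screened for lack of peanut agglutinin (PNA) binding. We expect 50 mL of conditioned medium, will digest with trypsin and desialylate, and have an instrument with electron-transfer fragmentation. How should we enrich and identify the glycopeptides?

Solution: Ask what the intervention leaves behind, because machinery that is merely hindered may still run slowly. Deleting Cosmc takes away a chaperone, while the core 1 synthase gene survives, as the reporter survives behind its cassette. Methods tailored to Tn, the single GalNAc, could discard any extended glycans and return a falsely simple inventory.

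In human COSMC-knockout cells, MS can reveal a little core 1 even in PNA-negative material, possibly because some synthase folds regardless. Experience varies between labs, and organoids must be checked directly.

Enrich with Jacalin, which binds both Tn and core 1, since the Tn-binding lectin VVA can hide the latter. From the first search, allow HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine, including mixtures, and add core 3 (HexNAc2) and its extended forms, which intestinal cells can make without Cosmc and which can weigh the same as combinations of Tn and core 1. Look for precursors 162.0528 Da above their all-Tn partners and for the m/z 366.140 ion, then localise the glycans by electron transfer. Should the project require organoids without core 1, do the equivalent of removing the whole tail: delete the synthase gene, C1galt1, and verify by MS.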